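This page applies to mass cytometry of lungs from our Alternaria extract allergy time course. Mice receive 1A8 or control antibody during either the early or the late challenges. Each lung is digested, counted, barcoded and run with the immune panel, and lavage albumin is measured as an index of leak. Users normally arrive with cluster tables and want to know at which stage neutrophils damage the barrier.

Eosinophils in type 2-inflamed lungs can display Ly6G, so 1A8 may remove them along with neutrophils. A missing neutrophil cluster therefore cannot establish which cell caused the leak.

1. Measure eosinophil Ly6G in challenged controls at each stage against a metal-minus-one sample, because expression can be dim and varies between models.
2. Recluster without Ly6G, because dosing blocks its detection. Find eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low events. Check parallel cytospins, since this instrument records no scatter.
3. Convert eosinophil, neutrophil and CD4 T cell frequencies to cells per lung, because removing one population inflates the others' shares. Calculate percent loss as 100 × (1 − treated count / isotype count).
4. Wherever eosinophils decline, add anti-CCR3 and matched isotype groups to test that loss alone. Require intact neutrophils and eosinophil removal at least matching that under 1A8.
5. Credit neutrophils at a stage if 1A8 reduces leak while eosinophils persist, or while anti-CCR3 leaves leak unchanged. If both antibodies reduce it, try 1A8 in eosinophil-deficient mice, because eosinophil loss could account for both effects.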